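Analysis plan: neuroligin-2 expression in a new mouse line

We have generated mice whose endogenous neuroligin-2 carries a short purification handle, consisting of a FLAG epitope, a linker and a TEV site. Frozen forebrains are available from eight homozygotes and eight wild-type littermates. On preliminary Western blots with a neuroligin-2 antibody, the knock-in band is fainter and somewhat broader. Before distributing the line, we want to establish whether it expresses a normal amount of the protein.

Abundance will be judged after tag removal. Even a small tag can smear a band and make normal levels look significantly reduced, and neither even loading nor wider densitometry boxes can exclude this.

We will lyse tissue without SDS, heat or cysteine-alkylating inhibitors, then divide every lysate, including wild type, into TEV-treated and identically incubated mock aliquots. A pilot will establish conditions that remove FLAG signal from neuroligin-2 and leave one band near the wild-type position.

After digestion, all four conditions will be denatured, run together and probed for a retained epitope. Whole band regions will be normalized to loading. We will calculate R = mean knock-in signal / mean wild-type signal separately for mock and cleaved samples, with confidence intervals across mice.

The cleaved R is the primary outcome, provided TEV leaves wild-type signal unchanged. A rise to about one will indicate a detection artifact, whereas a persistently low value will suggest real loss. Because evidence for this artifact comes from one protein, we will also immunostain sections for native neuroligin-2.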